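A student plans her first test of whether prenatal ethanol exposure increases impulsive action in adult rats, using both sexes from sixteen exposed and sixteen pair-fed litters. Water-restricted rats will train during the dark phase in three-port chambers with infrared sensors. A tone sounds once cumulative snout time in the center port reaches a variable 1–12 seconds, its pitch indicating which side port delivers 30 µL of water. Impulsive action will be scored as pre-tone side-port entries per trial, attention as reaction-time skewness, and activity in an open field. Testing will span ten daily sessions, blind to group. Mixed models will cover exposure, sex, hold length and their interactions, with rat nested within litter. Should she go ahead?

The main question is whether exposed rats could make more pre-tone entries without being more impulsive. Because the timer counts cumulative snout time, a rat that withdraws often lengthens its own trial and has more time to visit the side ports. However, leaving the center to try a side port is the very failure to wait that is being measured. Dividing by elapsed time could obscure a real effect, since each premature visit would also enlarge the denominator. Trials are therefore a sensible denominator. But does the numerator capture every failure to wait? To be counted, a rat must withdraw, travel to a side port and enter it before the tone. A rat that pulls out, checks itself and returns has also started a premature response, yet it scores the same as one that never moved. Since the timer merely pauses, these aborted responses cost almost nothing and may well outnumber completed ones.

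If ethanol makes rats start responses too early but leaves them able to cancel most, side-port entries could look similar between groups despite a real impairment. The loss would probably be greatest at long holds, where waiting is hardest. Nesting within litter handles shared exposure and the open field checks general activity, but neither can recover events that were never scored. Whether ethanol acts this way is unknown, but a null result could not exclude it.

She should go ahead with one change. She should timestamp center-port exits and returns, and specify pre-tone withdrawals that return without a side visit as a second main impulsivity outcome. These should be counted per trial, excluding sensor flicker with a cutoff set blind to group, and analyzed by hold length alongside side-port entries.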